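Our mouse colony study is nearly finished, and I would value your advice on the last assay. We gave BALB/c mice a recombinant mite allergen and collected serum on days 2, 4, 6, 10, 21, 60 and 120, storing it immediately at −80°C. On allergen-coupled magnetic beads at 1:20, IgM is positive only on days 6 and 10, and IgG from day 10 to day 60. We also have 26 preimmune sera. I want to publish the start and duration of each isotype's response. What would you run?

I would first find out whether your serum is concealing its own antibodies. Storage at −80°C preserves complement, which is thought to attach to antibody on the beads and get in the secondary's way. Losses of roughly two- to tenfold are possible. Peak samples still score positive, but weaker ones drop out, making a response seem both late and brief. Going to 1:80 or 1:160 can recover high IgG levels while still missing low IgM.

1. Make paired aliquots from days 4, 10, 21 and 120 and from preimmune sera. Hold one of each pair at 56°C for 30 minutes before adding diluent. Do not extend or repeat this, because mouse IgM may suffer.
2. Titrate the pairs together through 1:20, 1:40, 1:80 and 1:160, detecting the two isotypes separately.
3. Work out the heated-to-unheated ratio of median fluorescence. Interference is likely if it clearly exceeds the preimmune ratio, or if dilution increases the unheated signal.
4. Use your 26 preimmune sera to set a mean plus three standard deviations for each isotype, treatment and dilution. Never judge heated samples against an unheated threshold, which may be too low.
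5. Pick the dilution giving the clearest gap between weak positives and negatives. Heated serum at 1:20 is the likeliest choice. Process all seven time points that way.
6. Verify that uncoupled beads remain near background and that heated sera lose signal with each dilution.
7. To test the explanation, supply about 4 units of guinea pig complement per 240 µL of diluted, heated serum. Fluorescence should move toward the untreated level. A second heating should recover IgG, but early IgM may not return.

The evidence is narrow and other groups' results are mixed, so let your own pairs decide. Leave heating out if it fails to improve separation or damages the antibodies. In the paper, give the first and last positive bleeds, and describe the others as having no antibody detected under your conditions.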